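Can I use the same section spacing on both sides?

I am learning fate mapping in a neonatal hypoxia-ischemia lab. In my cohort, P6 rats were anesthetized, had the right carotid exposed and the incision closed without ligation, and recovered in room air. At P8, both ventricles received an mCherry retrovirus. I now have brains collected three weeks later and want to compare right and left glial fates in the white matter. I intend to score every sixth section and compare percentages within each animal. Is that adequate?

**Best answer:** Yes, use the same spacing and the paired comparison you propose.

Unequal yield becomes a concern when virus is given shortly after an actual hypoxic-ischemic insult. That injury kills many of the dividing progenitors a retrovirus would infect, which probably explains why the damaged side ends up with fewer labeled cells even while its stem cells expand. One then needs extra tissue, and a higher percentage may conceal an unchanged or lower number.

Your pups had no ligation and breathed room air. Neither hemisphere received the insult, so there is no reason to expect one-sided loss of infectable cells. You do not need a separate early harvest to estimate such a loss or extra sections from the right.

Proceed in the ordinary way:

1. Define the white matter boundaries and the front-to-back range using the same landmarks on both sides.

2. Choose a random starting section among the first six, then take every sixth. Code the images so that the scorer does not know the side.

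3. Check that the injections reached the ventricles, applying exclusion rules that you set beforehand.

4. Count the mCherry cells and classify them with GFAP for astrocytes and GST-pi for oligodendrocytes. Record faint and double-negative cells separately, as some may be immature.

5. Divide each category by the labeled total for that hemisphere, and keep the raw counts in your table.

6. Calculate the right-minus-left difference for each rat and report the mean with a confidence interval. Animals are the replicates.

Some variation in totals is normal because no two injections are identical. If cells are too sparse for stable percentages, tighten the spacing on both sides. With comparable totals, you can read the percentages directly as a comparison of labeled glial output.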